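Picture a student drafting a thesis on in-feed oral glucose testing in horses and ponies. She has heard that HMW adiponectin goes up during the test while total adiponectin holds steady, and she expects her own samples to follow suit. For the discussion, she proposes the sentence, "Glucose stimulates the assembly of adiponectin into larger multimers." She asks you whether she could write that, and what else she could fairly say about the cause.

Her sentence turns a possibility into a finding. Let us rebuild the paragraph in order.

First, she can state the effect plainly. With horses and ponies considered together, median HMW adiponectin is roughly 20–50% higher two hours after the meal is offered, and total adiponectin shows no detectable change. For her own animals, she should assay pre-meal and two-hour pairs on one plate and give the within-animal change with a confidence interval.

Second, she can say that the test meal is probably responsible. Notice that I said the meal. The animals receive bran, chaff and water along with the dextrose, and they are handled and bled. A before-and-after comparison cannot single out one ingredient.

Third, she should say that the mechanism is unknown, and then offer candidates. Glucose might promote assembly of the larger multimers. Alternatively, the carrier feed, the handling or some other part of the procedure might shift the reading. A steady total is compatible with her idea, but does not demonstrate it. If she wants to pursue the matter, she could give the same animals the carrier with and without dextrose, and add a handling-only day. That would address the trigger, while assembly would need experiments of its own.

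Fourth, she should specify her meal, animals and sampling time, and keep the claim to those, without extending it to syrup tests.

Finally, she should give the practical consequence, which matters most and holds under either explanation. Two-hour values cannot stand in for resting ones. They can conceal a low concentration or imitate a treatment benefit, and no fixed factor repairs them, because the change varies and about a third of animals do not rise.

So have her close with this: "HMW adiponectin should be sampled before the test meal, after three hours without hay or concentrates, and compared only with other resting values."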